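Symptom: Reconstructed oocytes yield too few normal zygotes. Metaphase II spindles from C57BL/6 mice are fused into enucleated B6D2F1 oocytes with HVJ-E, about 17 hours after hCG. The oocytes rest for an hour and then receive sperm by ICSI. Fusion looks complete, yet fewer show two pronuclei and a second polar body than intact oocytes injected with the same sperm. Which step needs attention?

Aspiration and fusion can activate mouse oocytes, even with HVJ-E, so meiosis may resume without sperm during the rest. Inject the intact recipient first, away from its spindle. Move it immediately into about 2.5 µM cytochalasin B for 5–10 minutes, then remove its spindle. Expose half the donor karyoplast to HVJ-E for 40–60 seconds, press it against the recipient membrane for 3–5 minutes, and wash thoroughly after fusion. Fertilization can approach ICSI-only levels. Results across laboratories are mixed, so compare both orders alongside ICSI-only controls within sessions, matching oocyte age.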